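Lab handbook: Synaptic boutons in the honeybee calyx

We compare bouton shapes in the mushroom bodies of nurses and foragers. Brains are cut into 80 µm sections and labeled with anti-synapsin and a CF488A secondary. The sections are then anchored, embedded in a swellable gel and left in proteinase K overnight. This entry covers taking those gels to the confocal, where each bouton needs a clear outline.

1. Wash out the protease with PBS so that it cannot attack fresh antibodies.
2. Repeat anti-synapsin at 1:50 for two days at 4 °C. Digestion can leave targets to bind, and another staining round can substantially brighten them.
3. Wash, then repeat the secondary at 1:250 for two days at 4 °C. Processing has removed some original fluorescence.
4. Wash, and only now expand in water, which dilutes the label roughly 36-fold.

The benefit is known only qualitatively, so check each new antibody against once-stained and never-given-primary gels.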